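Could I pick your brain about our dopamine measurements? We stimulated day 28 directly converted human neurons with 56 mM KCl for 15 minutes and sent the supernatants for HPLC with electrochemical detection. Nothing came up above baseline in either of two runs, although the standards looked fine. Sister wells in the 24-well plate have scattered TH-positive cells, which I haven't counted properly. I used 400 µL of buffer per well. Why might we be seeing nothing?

Most likely you have too few dopaminergic cells for that volume. As an illustration, 500 cells releasing 0.1 fmol each into 400 µL gives about 0.1 nM, or 2.5 fmol per 20 µL injection, which is around or below many detection limits.

In order of likelihood, I'd address these:

1. The sample is too dilute. Count the TH-positive cells, drop to 150 to 200 µL, and pool several wells with alumina extraction, using DHBA as an internal standard.
2. The neurons store little dopamine. Day 28 is early, and TH doesn't guarantee AADC or VMAT2. Stain for both and try weeks 6 to 8.
3. Dopamine is oxidizing. Collect on ice into perchloric acid (0.1 M final) with 0.1 mM EDTA, protect from light and store at −80 °C.
4. Release is weak. Confirm that your buffer contains about 2 mM calcium, with KCl replacing equimolar NaCl.

Before repeating, lyse one well in 100 µL of perchloric acid, and carry a low nanomolar dopamine spike through your usual procedure in a cell-free well. A lost spike means handling, dopamine in the lysate points to release or dilution, and an empty lysate means too little is being made.

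If it's still undetectable, preload with 50 µM L-DOPA for 30 minutes and wash before stimulating, remembering that this bypasses TH. For sparse cells, GRAB-DA sensor imaging is a good fallback.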